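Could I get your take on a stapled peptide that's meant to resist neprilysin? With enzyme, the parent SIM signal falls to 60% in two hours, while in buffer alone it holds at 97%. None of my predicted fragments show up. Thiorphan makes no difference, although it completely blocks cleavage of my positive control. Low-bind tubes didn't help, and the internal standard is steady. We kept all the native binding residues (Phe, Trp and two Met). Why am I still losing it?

My best bet is methionine oxidation, which leaves the peptide uncleaved but moves it out of your SIM channel. Thiorphan's lack of effect argues strongly against neprilysin cleavage. Peroxides in detergent or glycerol, or trace metals, could arrive with the enzyme, so you can't rely on your buffer control to correct for oxidation.

Reinject the two hour sample in full scan, alongside time zero. These are the possibilities, in order:

- Oxidation gives +16 and +32 Da products, usually eluting slightly earlier. Divide those shifts by the charge when extracting ions. To limit it, try exchanging the enzyme into fresh buffer and adding 5 to 10 mM free methionine as a scavenger. Avoid EDTA in the reaction, since neprilysin needs its zinc.
- A contaminating protease gives products you haven't predicted. Include +18 Da in your search, because a cut within the staple can leave the pieces joined. Use a low charge state to distinguish it from +16. Try an EDTA-free inhibitor cocktail or enzyme from another supplier.
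- Binding to enzyme or carrier protein gives loss without new masses, especially if you precipitate protein before injection. Extract the pellet with 50 to 60% acetonitrile containing 1% formic acid, and switch to carrier-free enzyme if the parent comes back.

If you find oxidised full-length forms, monitor them in every aliquot at the same charge states as the parent. Add their areas to the parent's, divide by the internal standard and normalise to time zero, reporting the oxidised fraction separately. If the total drifts as oxidation rises, calibrate their response with a deliberately oxidised standard.

To trace the source, compare untreated enzyme, enzyme plus methionine, buffer-exchanged enzyme and storage buffer alone at the matching dilution, each at zero and two hours. Filtrate from a rinsed 10 kDa spin filter will do if you don't have the storage buffer. Loss in storage buffer and rescue by methionine would make a convincing case. Include your positive control to confirm the enzyme remains active, and inject promptly, because oxidation can continue after quenching.

If the total stays flat without fragments, the staple is probably doing its job. Norleucine is the usual replacement should the methionines prove troublesome outside this assay, but you'd need to recheck binding.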